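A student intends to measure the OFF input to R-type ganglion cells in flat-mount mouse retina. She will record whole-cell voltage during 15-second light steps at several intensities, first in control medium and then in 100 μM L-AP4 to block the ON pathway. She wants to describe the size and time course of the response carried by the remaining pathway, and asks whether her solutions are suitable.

**1. When does an R-cell experiment need more than the customary blockers?**

It needs more when the aim is to silence the OFF pathway as well as the ON pathway. Even in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, R-cells retain a modest hyperpolarization during light, and some fire a burst at offset. That remnant can be mistaken for a signal from melanopsin or gap junctions. Adding 1 μM ACET, which blocks GluK1 kainate receptors, eliminates most of it. Outcomes are not uniform across labs, so anyone seeking full blockade should check voltage with and without ACET.

**2. Does that concern change this student's solutions?**

No. She is blocking only the ON pathway, and L-AP4 does that by acting on the glutamate receptors of ON bipolar cells. She never assumes that all rod and cone signaling has stopped. Continued OFF transmission is exactly what her experiment requires, and ACET would suppress part of the response she wants to measure.

**3. How should she collect and read the data?**

She should first obtain a stable dark baseline and run her intensity series in control medium, where the dominant ON input depolarizes the cell. Next she should wash in L-AP4, wait for the response to settle, and present the same series. She should expect light now to hyperpolarize the cell, because the OFF input is no longer masked.

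For each step, she should measure the transients at onset and offset and note any firing after the light ends. To obtain the sustained amplitude, she should subtract baseline from the voltage over the final five seconds, using the lower envelope so that spikes do not bias it. She should go ahead with L-AP4 alone and report these measurements as the cell's OFF-driven response during ON blockade.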